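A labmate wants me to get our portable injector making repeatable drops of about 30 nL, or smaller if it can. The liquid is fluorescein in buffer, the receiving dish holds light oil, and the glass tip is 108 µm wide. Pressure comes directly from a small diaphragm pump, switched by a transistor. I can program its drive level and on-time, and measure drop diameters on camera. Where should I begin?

A 30 nL target through this tip is below what I can expect from reduced pressure. Weaker drive needs longer pulses to eject stably, putting its minimum near 50 nL. Full drive reaches about 25 nL with pulses of 10 ms or less.

I will therefore begin at maximum pressure and 10 ms, photograph replicate drops beside a scale, and apply V = πd³/6 to round, intact ones. With pressure fixed, I will vary duration to find the stable range.

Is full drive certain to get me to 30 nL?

No. The result is established for one pump design with a tip close to mine, and my pump could differ. I will repeat the series at lower pressure with the same needle and buffer, comparing minimum volumes and scatter. I expect a standard deviation near 15% either way.

Then I will fit volume against duration within the stable range and confirm with fresh drops. If full drive makes the smaller drop, I will use its shortest stable pulse. Otherwise I will choose whichever setting reaches the target with less scatter.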